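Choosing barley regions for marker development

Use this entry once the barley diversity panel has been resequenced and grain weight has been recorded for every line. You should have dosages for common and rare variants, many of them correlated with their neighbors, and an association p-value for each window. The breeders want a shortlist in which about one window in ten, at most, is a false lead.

A quick shortlist made with hidden Markov model knockoffs (synthetic control genotypes) can contain more false leads than advertised when scored by marginal p-values, even with 50 states and common variants. The evidence concerns human genotypes, so step 5 is essential.

1. Cluster tightly linked variants, because their effects are inseparable.
2. Regress each dosage sequentially on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fit. This aims to preserve correlations. Build five sets jointly for stability.
3. Score real and knockoff windows identically as −log10(p), including ancestry principal components, because knockoffs leave stratification uncorrected.
4. Take each window's top score minus the median of the others. Among margins reaching t, count R real and K knockoff winners. Keep real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.1, since this ratio estimates the error rate.
5. Run hundreds of realistic simulated traits through everything, because generator and score need joint validation. The fraction of selections lacking causal variants should average at most 0.1, counting empty lists as zero.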